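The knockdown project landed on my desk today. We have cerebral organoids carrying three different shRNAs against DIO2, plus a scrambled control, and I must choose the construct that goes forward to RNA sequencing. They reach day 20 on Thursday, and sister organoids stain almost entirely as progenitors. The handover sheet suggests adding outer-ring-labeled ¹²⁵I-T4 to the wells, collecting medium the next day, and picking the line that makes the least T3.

My choice depends on the control giving a signal, and in medium it may give none. Progenitors might hold on to new T3, although that is unproven, and their deiodinase-3 could destroy it. A useless hairpin would then look just like an excellent one. I need to assay sonicates and extract the entire reaction.

On Thursday I will sonicate washed pools from every line on ice in 0.1 M phosphate with 1 mM EDTA and 0.25 M sucrose, save some for protein, and bring dithiothreitol to 20 mM. Each 200 µL tube gets 100 µg protein, 2 nM T4, and 100,000 cpm tracer purified that morning. It also gets 10 nM unlabeled T3 to occupy deiodinase-3.

I will pilot 1–3 hours at 37°C, looking for linear conversion below 20%, then add two volumes of cold methanol, spin, and chromatograph. After subtracting tissue-free blanks, my rate is 2 × T3 fraction × pmol T4 ÷ (mg × hours). The hairpin that most consistently lowers this capacity across batches goes to sequencing.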